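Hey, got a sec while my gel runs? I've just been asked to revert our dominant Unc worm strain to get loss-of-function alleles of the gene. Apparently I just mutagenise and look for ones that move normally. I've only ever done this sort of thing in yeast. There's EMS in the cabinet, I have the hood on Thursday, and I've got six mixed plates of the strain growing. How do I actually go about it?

Yes, but plan to screen the F2, since F1s retain one dominant copy and usually stay Unc. Check that your strain is homozygous, and chunk it two to three days beforehand for plenty of L4s.

On Thursday, wash them into 2 ml M9. Dissolve 20 µl EMS in another 2 ml, combine (about 50 mM), and rotate sealed for four hours at 20°C. EMS is a volatile carcinogen, so use the hood, double gloves and your lab's thiosulfate/NaOH inactivation procedure.

Wash four times, let them recover on food, then spread 100 late L4s over 20 large plates. Aim for 5,000 to 10,000 F1s, bleaching each pool onto fresh plates before starvation.

Spot F2s opposite the food so good movers arrive first. Keep one revertant per pool, then outcross: reappearing Uncs suggest an extragenic suppressor.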